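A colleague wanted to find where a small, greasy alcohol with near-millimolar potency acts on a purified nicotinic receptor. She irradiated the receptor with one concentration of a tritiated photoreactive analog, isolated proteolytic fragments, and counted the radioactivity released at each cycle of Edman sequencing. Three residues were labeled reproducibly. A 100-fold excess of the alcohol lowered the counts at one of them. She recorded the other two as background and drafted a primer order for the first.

Restore the two discarded residues to the candidate list and mark them unresolved. Counting tritium leaves the competition in the tube unchanged: a weak alcohol may barely displace a tighter analog, and a roomy cavity may hold both. For simple competition, the fraction of counts remaining is (1 + P/Kp)/(1 + P/Kp + L/KL), with P and L the free analog and alcohol concentrations and Kp and KL their dissociation constants. If P/Kp is 9 and L/KL is 2, over 80% remains at a real site. How often this hides sites is unknown, so she should check hers directly.

She should label across the analog's active range and plot each residue's counts, corrected for the amount of peptide sequenced. An early plateau favors a site, whereas a straight line suggests weak or nonspecific binding. She should then repeat competition at the lowest countable dose.

A saturable, protected site goes first. A saturable, unprotected one advances if structural or functional evidence supports a pocket. Primers should wait for docking of both molecules, because the alcohol may sit one or two helical turns from the radioactive residue.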